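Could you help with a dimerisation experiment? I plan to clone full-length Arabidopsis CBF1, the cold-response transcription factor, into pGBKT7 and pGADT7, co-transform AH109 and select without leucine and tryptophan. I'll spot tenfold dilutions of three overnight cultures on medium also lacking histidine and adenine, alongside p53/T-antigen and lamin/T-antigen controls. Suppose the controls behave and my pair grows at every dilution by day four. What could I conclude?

If I imagine this experiment wrongly convincing me that CBF1 dimerises, where would the error have entered? The p53/T-antigen pair shows that the strain and medium can report an interaction, and lamin/T-antigen shows that the selection holds for an unrelated pair. Neither contains CBF1, so neither tells me what the Gal4 DNA-binding domain does once CBF1 is attached to it.

That matters because CBF1 is a transcriptional activator with an acidic C-terminal activation region that works in yeast. Cloning the full-length protein into pGBKT7 joins that region to a domain that binds upstream of HIS3 and ADE2, making a complete transcription factor that needs no partner. Could the activity be too weak to matter? Adenine selection does suppress slight leakiness, but a real acidic activation domain can readily support growth at every dilution. I would expect the bait to grow about as well with empty pGADT7 as with the CBF1 prey.

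I also wonder whether the prey could activate the reporters alone. That would require it to reach their promoters, and CBF1 recognises CCGAC-containing elements rather than Gal4 sites, so this is much less likely.

So I could not conclude that CBF1 self-associates. The likeliest explanation is bait autoactivation, which leaves dimerisation neither supported nor excluded. I would first spot pGBKT7-CBF1 with empty pGADT7, and empty pGBKT7 with pGADT7-CBF1, on the same selective medium. Expecting the first to grow, I would also build a bait lacking the acidic C-terminal region, confirm that it is expressed and silent with empty prey, and test it against full-length CBF1 prey. I would not count on 3-AT to rescue a strong activator. Because truncation might remove a contact surface, I would also test the full-length proteins by co-immunoprecipitation with two different tags, including nuclease treatment to exclude bridging by DNA.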